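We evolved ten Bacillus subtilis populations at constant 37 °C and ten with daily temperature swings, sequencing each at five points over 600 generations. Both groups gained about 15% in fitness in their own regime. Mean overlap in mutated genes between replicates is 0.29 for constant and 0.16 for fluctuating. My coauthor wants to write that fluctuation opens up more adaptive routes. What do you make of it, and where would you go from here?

Your coauthor may be right, but so far you can only say that gene overlap was lower under fluctuation. That could also reflect more transient mutations or hitchhikers, different genes affecting the same pathway, or selection spread more evenly over routes available in both regimes. The matching 15% gains don't settle it, because they were measured in different environments.

I'd first test the gap by permuting regime labels among the 20 populations, since the 45 pairs per group aren't independent. If you pooled time points, repeat this using only mutations detected at least twice in a population, filtering before you collapse to genes, and report both versions. Variants seen once can pass a frequency cutoff and dilute overlap by adding unshared genes. If the fluctuating lines have more of them and the gap shrinks towards zero, they probably explain it. Check whether restoring high-frequency mutations first seen in the final sample changes that, since they had no chance to persist.

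Then compare mutation counts, because one or two mutators can drag overlap down. Drop each population in turn, and subsample to equal counts.

Next, use your time series to enrich for drivers. Keep persistent nonsynonymous and likely regulatory mutations that reach, say, 20%, and recalculate overlap by gene and by pathway. More routes predicts a wider set of recurrent targets under fluctuation. If the gap vanishes by pathway, you probably have different genetic ways to the same solution.

At the bench, compete all endpoint populations against the ancestor in both regimes, then reconstruct a few mutations from each group. Finding several that help only under fluctuation, while the constant-regime ones help in both, would support "opens up."

For now, provided the permutation test holds for persistent mutations, I'd write that "adaptation was less parallel at the gene level under fluctuating temperature" and save additional routes for the discussion.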